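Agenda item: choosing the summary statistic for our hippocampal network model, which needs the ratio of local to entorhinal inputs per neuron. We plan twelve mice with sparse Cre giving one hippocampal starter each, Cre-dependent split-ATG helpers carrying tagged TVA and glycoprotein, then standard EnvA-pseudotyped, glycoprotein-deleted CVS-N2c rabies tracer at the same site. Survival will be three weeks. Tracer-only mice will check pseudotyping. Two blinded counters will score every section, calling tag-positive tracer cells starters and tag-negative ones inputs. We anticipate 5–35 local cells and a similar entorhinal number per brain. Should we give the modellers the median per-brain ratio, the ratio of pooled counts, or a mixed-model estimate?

With 5–35 cells in each count, individual ratios will be noisy, and their median discards information about how well each is measured. Pooling weights the heavily labelled brains more, while a mixed model allows for both counting noise and differences between starters. All three, though, assume that a tag-negative cell near the injection means the same thing as one in entorhinal cortex.

The entorhinal cell lies far from the injection and very probably received rabies from the starter. The local cell was bathed in both helper and tracer, so it had another possible route. Very little TVA is needed for EnvA-mediated entry, potentially much less than your tag staining can detect. A Cre-negative cell expressing a trace could be infected directly and scored as an input. Split-ATG construction suppresses leak from unrecombined vector, but it doesn't exclude genomes that recombined during production, so the background depends on your preparation. With one starter per brain, just five such cells would turn ten true local inputs into fifteen and inflate the ratio by half.

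Your tracer-only mice test for rabies that enters without TVA, but having no helper, they cannot reveal this route. Blinded counters would agree on the wrong label, and more animals would only tighten a biased estimate. Scoring every section does remove sampling error, and requiring glycoprotein for spread makes onward transmission from true inputs unlikely. Rabies may also label local and distant connections with different efficiency, so the modellers should understand this as a ratio of traced inputs.

Before committing the twelve, I would run three or four Cre-negative mice with the same helper and tracer lots, doses, survival and scoring. If tag-negative tracer cells are essentially absent, proceed. If even a few appear per brain, lower the TVA helper dose or replace the preparation, and retest. Once that background is negligible, give the modellers the estimate from a binomial mixed model of local versus entorhinal counts, with its interval and between-mouse spread.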